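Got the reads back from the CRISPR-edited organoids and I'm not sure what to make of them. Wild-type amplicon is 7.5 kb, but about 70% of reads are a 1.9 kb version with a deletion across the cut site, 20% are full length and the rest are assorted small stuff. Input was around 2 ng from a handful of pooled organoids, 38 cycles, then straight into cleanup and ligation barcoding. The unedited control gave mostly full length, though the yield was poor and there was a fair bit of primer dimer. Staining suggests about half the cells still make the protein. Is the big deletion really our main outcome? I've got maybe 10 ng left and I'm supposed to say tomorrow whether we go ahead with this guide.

Probably not. The deletion may be real, but 38 cycles strongly favour 1.9 kb over 7.5 kb, so a minor allele could give 70% of reads. Staining can't settle it, since heterozygous cells may stay positive.

- Today, check the reads. One junction suggests a single clone or PCR jackpot, while several suggest recurrent deletion. Check full-length reads for indels too.
- Spend about 6 ng on ddPCR, comparing a site inside the deletion, away from the cut, with a distant reference and the unedited control. A true 70% deletion leaves 30% of the signal. Triplicate qPCR with short amplicons is a rougher substitute.
- Keep the rest for a 300 bp cut-site PCR to assess indels.

Tomorrow, I'd give a provisional yes for a knockout, pending copy number. If large deletions are unacceptable, hold off.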